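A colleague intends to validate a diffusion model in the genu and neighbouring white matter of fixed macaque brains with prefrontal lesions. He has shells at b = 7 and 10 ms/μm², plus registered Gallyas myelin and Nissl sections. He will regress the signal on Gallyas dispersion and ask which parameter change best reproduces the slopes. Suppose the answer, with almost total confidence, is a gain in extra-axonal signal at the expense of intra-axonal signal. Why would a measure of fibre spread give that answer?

That is the answer his plan produces in this tissue, because a lone predictor's slopes include the effects of whatever varies with it. The two candidates are also easily confused. Exchanging compartment fractions looks much like dispersing fibres, except that it slightly moves the spherical mean, or direction-averaged signal, which dispersion leaves alone.

Myelin dispersion tends to be higher where myelin is sparse, and it follows Nissl dispersion too. Either relationship might supply the mean shift, and which is responsible is unsettled.

He need not settle it to repair the analysis. He should measure density and dispersion from both stains in every voxel, then fit each shell's spherical mean and anisotropy to all four at once. The Gallyas dispersion slopes from that fit point to fibre orientation dispersion. A changed winner on identical voxels reveals shared variance, though not its source.

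Because the candidates' probabilities must total one, he should also overlay his slopes on the winning prediction. I would approve the revised plan, accepting a close match and reporting a poor one as unexplained.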